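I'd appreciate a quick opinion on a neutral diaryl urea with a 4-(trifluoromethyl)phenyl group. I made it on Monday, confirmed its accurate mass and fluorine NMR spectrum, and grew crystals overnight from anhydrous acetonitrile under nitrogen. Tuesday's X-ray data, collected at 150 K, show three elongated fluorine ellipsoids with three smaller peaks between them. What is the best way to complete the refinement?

A CF₃ group gives three peaks per orientation, or a ring, whereas carboxyl gives two around a planar carbon. That distinction matters when basic salts spend weeks in aqueous ethanol, where CF₃ can become COOH. Your freshly verified, neutral compound crystallised overnight in dry solvent, so treat this as ordinary rotational disorder.

Assign the smaller peaks to a second orientation, with the two occupancies summing to one. Apply similarity restraints to the C–F and F···F distances and restrain the displacement parameters. Finish by checking for sensible ellipsoids and a flat difference map.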